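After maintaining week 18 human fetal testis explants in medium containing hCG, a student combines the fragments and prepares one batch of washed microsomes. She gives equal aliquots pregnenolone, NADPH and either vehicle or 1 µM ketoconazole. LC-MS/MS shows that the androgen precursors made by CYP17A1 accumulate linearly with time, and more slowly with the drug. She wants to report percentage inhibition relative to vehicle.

**1. When can hCG obscure an effect of ketoconazole?**

It can do so in living explants, where stimulated Leydig cells may compensate for partly blocked enzymes. For that reason, androgen deficiency cultures keep hCG in a separate arm. Even second-trimester tissue supplies enough testosterone without it when medium is pooled for 14 days. Masking is not seen consistently between laboratories, so check it in such cultures by testing the drug with and without hCG.

**2. Does that concern affect her comparison?**

It does not, because she added the drug to washed microsomes. They contain no intact cells that could respond to hormone by making more enzyme or mobilising more substrate. Earlier hCG exposure may have changed enzyme abundance, but both aliquots came from one batch.

**3. How should she analyse the data?**

She should use the standard calculation, 100 × (1 − treated rate/vehicle rate), after subtracting blanks. There is no need to repeat the culture without hCG. She should state the substrate concentration, describe the result as enzyme inhibition, and replicate it with other donors.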